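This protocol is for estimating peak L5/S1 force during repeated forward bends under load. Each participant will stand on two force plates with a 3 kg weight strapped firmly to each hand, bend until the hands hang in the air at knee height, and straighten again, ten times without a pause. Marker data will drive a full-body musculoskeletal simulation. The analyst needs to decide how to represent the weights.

Adding mass to the hands is standard, but it can inflate lumbar peaks when a box is picked up or put down.

1. Confirm that the weights stay strapped on and airborne. With no handover or grip force to miss, added mass describes the real load.
2. Add 3 kg to each hand segment, which supplies both weight and inertia.
3. Because results differ between labs, check that the vertical pelvis residual stays within 5% of peak net external force at the spinal peaks.

Proceed with added mass, as this task needs no load cells.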